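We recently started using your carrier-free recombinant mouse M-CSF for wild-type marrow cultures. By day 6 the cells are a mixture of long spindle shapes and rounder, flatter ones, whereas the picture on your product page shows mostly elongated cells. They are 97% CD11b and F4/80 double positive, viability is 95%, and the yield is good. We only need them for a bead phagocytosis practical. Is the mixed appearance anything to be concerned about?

No, that mixture is normal for marrow macrophages grown in M-CSF. With 97% CD11b and F4/80 double positive cells, 95% viability and a good yield, your cultures are well suited to the practical. Shape varies with density, the plastic, the serum and time since feeding, and a product photograph shows just one set of conditions. Both forms should take up beads, so there is no need to change anything.

For the class, lift the cells on day 6 or 7 using cold PBS with 2 to 5 mM EDTA and gentle scraping. Replate about 100,000 to 150,000 per well in a 24-well plate, on coverslips if you are imaging, and let them settle overnight in your usual M-CSF concentration.

A good starting point is about ten fluorescent beads per cell, 1 to 2 µm in diameter, for 30 to 60 minutes at 37°C. Vortex the beads well, and spin the plate briefly if time is short, since small beads settle slowly. Wash three times with cold PBS afterwards.

Include a control kept on ice, or one pretreated for 30 minutes with 5 to 10 µM cytochalasin D, so students can distinguish surface binding from uptake. A trial well beforehand will help you choose a bead dose that is easy to count.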